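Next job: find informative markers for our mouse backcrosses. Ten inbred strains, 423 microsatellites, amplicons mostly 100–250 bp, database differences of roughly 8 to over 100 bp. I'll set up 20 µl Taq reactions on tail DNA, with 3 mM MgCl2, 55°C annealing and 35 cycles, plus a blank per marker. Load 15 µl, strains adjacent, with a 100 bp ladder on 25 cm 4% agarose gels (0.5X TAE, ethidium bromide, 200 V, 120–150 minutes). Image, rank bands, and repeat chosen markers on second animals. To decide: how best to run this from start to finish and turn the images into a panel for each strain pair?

My hardest case is 8 bp in 250, about 3%. A long 4% gel should separate that by roughly a millimetre or two, enough with adjacent lanes, and most differences will be easier. Stutter mostly just broadens these bands. I also wonder about heating and buffer drift in 0.5X TAE, but at most 8 V/cm is reasonable with a full tank of fresh buffer.

I'd go ahead as planned. Ten strains plus a blank means 4,653 reactions, or 53 plates at eight markers each. I'd equalise the DNA, make one master mix per marker, and use the first plate to settle the run time, post-staining if small bands look faint. For each marker I'd rank bands into size classes within its gel, tying anything indistinguishable and repeating failures. Then, for each of the 45 strain pairs, I'd list markers in different classes by map position and choose one about every 10–20 cM, favouring strong bands with wide gaps and adding markers near any target locus. Finally, I'd confirm those on second animals, alongside an F1 or 1:1 DNA mix, keeping markers whose heterozygous pattern is clearly distinct from the recurrent parent.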